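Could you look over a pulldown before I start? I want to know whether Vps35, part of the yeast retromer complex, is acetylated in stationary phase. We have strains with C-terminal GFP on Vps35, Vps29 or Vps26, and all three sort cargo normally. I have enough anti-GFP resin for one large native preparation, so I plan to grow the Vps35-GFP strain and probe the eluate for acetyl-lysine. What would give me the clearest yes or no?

Your chosen strain has GFP on the very subunit whose acetylation you want to see. A terminal tag can suppress a modification while the protein still works, so normal sorting would not make a blank blot trustworthy.

Spend the resin on Vps29-GFP, which should bring down untagged Vps35 and run well below it.

1. Lyse and wash under conditions that keep retromer assembled.
2. Reserve part of the eluate for a silver stain, check that Vps35 is well recovered and resolved, and confirm the band by mass spectrometry.
3. Blot the remainder with two independent acetyl-lysine antibodies, because their site preferences differ.
4. Score the native Vps35 band, expressing its signal relative to the Vps35 recovered. Draw no conclusion from a blank bait band.

This precaution comes from the septin Shs1, whose detectable acetylation is greatly reduced by C-terminal GFP. Vps35 may be more tolerant, and a tag on Vps29 could have effects too. When you have more resin, compare signal per unit Vps35 in both strains before adopting the fusion.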